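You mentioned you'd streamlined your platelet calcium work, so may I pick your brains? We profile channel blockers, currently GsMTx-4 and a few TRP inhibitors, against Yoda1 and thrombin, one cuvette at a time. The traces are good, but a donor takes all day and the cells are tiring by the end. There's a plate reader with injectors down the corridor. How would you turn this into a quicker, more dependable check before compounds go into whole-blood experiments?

I'd move the screen to the plate reader and keep the cuvette for confirming hits. Check first that it can read while injecting and alternate 340 and 380 nm about once a second. If so, keep Fura-2; otherwise use Fluo-4 or Cal-520 and normalise to baseline.

Load one batch with 2 µM Fura-2 AM for about 45 minutes, wash, and hold at room temperature with apyrase and no added calcium. Use 100 µL per well at around 2 × 10^8/mL in black plates, restoring 1 to 2 mM calcium and warming to 37°C shortly before reading. Record 10 seconds of baseline and 60 to 90 seconds of response. Reading well by well, 48 wells take over an hour, so prepare short blocks with staggered compound additions to keep incubation times equal.

Find roughly EC70 to EC80 doses of Yoda1 and thrombin once, then test three blocker concentrations in duplicate. Give each block vehicle controls with matched DMSO, a buffer injection and a compound-only well to catch fluorescence artefacts. Inject gently, since the jet itself can stimulate platelets, and watch for Yoda1 precipitating or sticking in the lines. Comparing the first and last controls will tell you when the cells are tiring.

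I'd spend some of the saved time on selectivity. Add 10 µM α,β-methylene ATP for P2X1, with 1 µM NF449 as the control for full block. GsMTx-4 at 2.5 µM can partly inhibit this response, and Yoda1 and thrombin could miss an effect there that would reduce thrombus growth on collagen. Run it first, with about 0.3 U/mL apyrase and the fastest sampling available, or in the cuvette if the reader misses the spike. Thapsigargin covers store-operated entry, and OAG gives TRPC6 inhibitors a more direct test.

Run plate and cuvette side by side for two or three donors before switching. Advance compounds that inhibit their intended response while sparing the others, and recheck potency with plasma present, since protein binding can make a good concentration ineffective in blood. If GsMTx-4 does reduce your P2X1 response, you can still use it in blood by comparing NF449 plus peptide with NF449 alone, so that P2X1 is blocked on both sides.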